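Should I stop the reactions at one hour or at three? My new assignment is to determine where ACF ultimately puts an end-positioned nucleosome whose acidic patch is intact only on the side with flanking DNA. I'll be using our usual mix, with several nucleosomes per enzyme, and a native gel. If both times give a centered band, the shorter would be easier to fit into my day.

Agreement between those times wouldn't settle it. With ACF limiting, this substrate can sit at the center as an intermediate, and its shift toward an end can take a night or several days to show.

I'll run an excess-ACF time course and sample my usual mix the next morning, with wild-type and no-ATP tubes aged alongside. Conflicting results, unsettled bands or too little enzyme for excess would mean continuing for days. If both stay centered, I'll choose one hour. If only the asymmetric particle travels onward, and it needs ATP to do so, I'll reject both stops as endpoints.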